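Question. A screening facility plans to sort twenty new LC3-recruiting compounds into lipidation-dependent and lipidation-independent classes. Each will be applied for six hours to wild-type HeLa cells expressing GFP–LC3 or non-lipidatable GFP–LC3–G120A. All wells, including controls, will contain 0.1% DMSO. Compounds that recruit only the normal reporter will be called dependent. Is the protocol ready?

Model answer. Solvent effects are a common worry, but DMSO is equal throughout. The weakness is that failure is scored while the cell supplies an alternative occupant for the same sites. Being displaced then looks just like being incapable. Likewise, yeast fed oleate make a derivative that probably crowds ATP off certain transporters, so their ATP transport goes undetected.

Endogenous lipidated LC3 might displace G120A, pushing independent compounds into the dependent class.

The protocol is not ready, because a stimulus that leaves G120A diffuse in wild-type cells can recruit it in ATG5 knockouts. This is known for viruses, while its cause and its frequency among chemicals are unsettled. Add a matched knockout with no LC3-II even after chloroquine, and test both reporters in both lines against their own vehicle baselines. Call a compound independent if both reach its target membranes in knockouts. Call it dependent if only parental GFP–LC3 responds and those membranes still form in knockouts.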